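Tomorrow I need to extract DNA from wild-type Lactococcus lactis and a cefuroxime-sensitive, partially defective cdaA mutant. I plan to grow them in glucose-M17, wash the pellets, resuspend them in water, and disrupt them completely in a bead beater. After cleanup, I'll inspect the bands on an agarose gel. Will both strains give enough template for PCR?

These bands will come from cells broken by beads, which open sturdy and fragile cells alike. Growth conditions would worry me if I were comparing how much water alone releases, since salt-grown cells of this mutant resist that shock even after washing. Then I would use unsalted glucose-yeast extract broth for both strains. Here I am breaking everything mechanically and only want the DNA, so there is no difference in fragility to preserve. I'll inoculate glucose-M17 tonight, leave the tubes unshaken at 30°C, and extract as usual.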